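To make mature Hedgehog, a signalling protein, people overexpress it in fly cells. I read that its maturation consumes cholesterol, which these cells cannot make, and that even complete medium may hold too little. Precursor stays inside, and the poor secretion gets blamed on the protein sticking to membranes.

I also read about worm larvae fed heat-killed bacteria. They mature on the standard ration but can arrest on half of it, although live food can be diluted much further. Heating probably destroys something they need.

Both times the main provision looks sound, while an uncounted ingredient seems to set the limit.

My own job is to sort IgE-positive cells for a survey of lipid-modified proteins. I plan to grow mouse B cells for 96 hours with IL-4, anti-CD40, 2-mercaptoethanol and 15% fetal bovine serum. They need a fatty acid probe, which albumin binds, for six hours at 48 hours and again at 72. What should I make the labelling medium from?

My instinct is to drop the serum and keep the stimuli, but that swaps a complex mixture for the few parts I remember. Any process relying on the rest will falter, and the cells will merely seem bad at it. Here I would collect too few IgE cells and probably blame the probe.

My reading couldn't have named the missing ingredient, which is a signal and not a food. Serum supplies glucocorticoids, and these are known to promote IgE switching in mouse B cells. Two six-hour gaps lower IgE while barely touching IgG1.

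So I will label in serum-free medium containing the stimuli, 2-mercaptoethanol and 100 ng/mL corticosterone, which adds no protein, then wash and return the cells to serum. Unlike the cholesterol, the steroid shouldn't be raised to a plateau, since IgE can overshoot. I will pilot several doses and keep the one that matches cells left in serum.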